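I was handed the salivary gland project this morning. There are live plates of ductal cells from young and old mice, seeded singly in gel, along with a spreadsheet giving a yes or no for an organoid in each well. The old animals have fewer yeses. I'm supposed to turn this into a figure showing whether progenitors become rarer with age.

What does a no actually tell me? The cell might have died, or it might have made a handful of progeny that nobody could pick out in the gel. If age merely shrinks clones, I would get this same spreadsheet with no loss of progenitors. Rescoring blind wouldn't separate those explanations.

So I mustn't let anyone fix these plates. I need to dissociate each well, every no included, and give it its own secondary colony culture, in conditions that support cells of both ages. I'll plate the entire harvest unless there is a big organoid, in which case I'll record the fraction used.

The figure then needs two panels. One will show the share of assayed wells that produce epithelial colonies. The other will show colonies divided by fraction plated for each positive clone, with medians. Age could affect either or both.

Inspection misses roughly half of mammary luminal progenitors, but I have no basis for applying that factor here. I'll check how often the no wells produce colonies at each age. If replating proves impossible, I can only label the axis "visible organoid formation".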